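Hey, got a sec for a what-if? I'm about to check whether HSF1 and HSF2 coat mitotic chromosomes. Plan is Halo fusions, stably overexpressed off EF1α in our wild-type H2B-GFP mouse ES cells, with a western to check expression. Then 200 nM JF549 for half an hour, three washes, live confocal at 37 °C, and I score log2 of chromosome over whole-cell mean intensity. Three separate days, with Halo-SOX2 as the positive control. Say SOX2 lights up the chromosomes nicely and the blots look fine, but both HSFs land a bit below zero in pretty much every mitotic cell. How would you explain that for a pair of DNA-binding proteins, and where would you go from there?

The wild-type background catches my eye, because untagged HSFs could compete with your fusions for sites. But that would need them to fill most of the available chromatin, and visible coating largely comes from brief, nonspecific contacts with an enormous excess of DNA. Endogenous HSFs can't saturate that, and your EF1α-driven fusions probably outnumber them anyway. SOX2 also coats despite having its own endogenous competitor, so I wouldn't make knockouts over this.

I'd believe the result: neither HSF coats mitotic chromosomes under these conditions. Having a DNA-binding domain doesn't guarantee enough nonspecific affinity for that. SOX2's HMG box engages nucleosomal DNA well, whereas HSFs bind best as trimers at accessible heat shock elements, and unstressed HSF1 is largely inactive. A mostly free protein lands a little below zero because condensed chromatin takes up space.

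A small bound fraction would be invisible in that average, so I'd go next to mitotic CUT&Tag for specific sites and single-molecule tracking for bound fractions and dwell times. Domain swaps with SOX2 would then show what controls coating.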